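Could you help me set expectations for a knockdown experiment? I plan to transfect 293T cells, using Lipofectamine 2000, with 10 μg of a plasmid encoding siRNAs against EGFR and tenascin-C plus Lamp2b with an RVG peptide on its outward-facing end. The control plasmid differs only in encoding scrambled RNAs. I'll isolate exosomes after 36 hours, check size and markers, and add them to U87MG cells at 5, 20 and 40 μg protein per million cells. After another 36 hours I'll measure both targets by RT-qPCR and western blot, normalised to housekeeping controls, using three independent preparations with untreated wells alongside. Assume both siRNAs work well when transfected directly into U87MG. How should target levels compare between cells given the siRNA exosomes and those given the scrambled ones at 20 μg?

The producer cells should process the encoded RNAs and release some of each siRNA in their exosomes. Since both sequences work in U87MG, silencing then depends on how much reaches the recipient cytoplasm.

Could the RVG tag get in the way? It would have to exclude RNA from the vesicles or largely block their uptake. RVG is a short peptide on the outer end of Lamp2b, across the membrane from the cargo, so it has no obvious means of obstructing loading. Its purpose is to promote binding to cells bearing nicotinic acetylcholine receptors, and even if it adds little in U87MG, ordinary endocytosis remains available. Both preparations also carry the same tag, so any effect of RVG binding on EGFR or tenascin-C expression is shared. It gives no reason to change the prediction.

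Thirty-six hours is enough for mRNA cleavage and generally for protein to begin falling, although existing protein must turn over. Exosome protein mass doesn't tell you the siRNA dose, so the exact percentage will have to come from your measurements.

At 20 μg, expect both EGFR and tenascin-C to be lower with the siRNA exosomes than with the scrambled ones, which should stay close to untreated cells. The knockdown will probably be partial, clearer in mRNA than in protein, and between the effects at 5 and 40 μg.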